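A control that mimics the treatment makes a real effect look like none. Extra potassium protects cells against amoebae, for example, but so do high doses of the sodium salt used for comparison, possibly by affecting ion channels. Tested only at those doses, potassium seems to be nothing special.

Similarly, a supposedly neutral RNA in a gene-silencing screen can reduce reporter output, perhaps by accidentally targeting a host gene. Test RNAs that cause the same reduction are then mistakenly declared to have no effect on output.

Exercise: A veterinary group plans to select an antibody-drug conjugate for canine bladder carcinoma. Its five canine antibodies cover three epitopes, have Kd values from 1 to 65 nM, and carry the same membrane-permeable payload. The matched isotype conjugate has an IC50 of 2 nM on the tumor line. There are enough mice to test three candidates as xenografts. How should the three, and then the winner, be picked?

Solution: Ranking by advantage over isotype would rely on a comparator that kills, and so may bury genuine activity. As with the sodium salt and the neutral RNA, equalling it doesn't establish inactivity. At 2 nM, the weakest binder covers only 3% of its antigen, so nonspecific death would probably dominate. Against a human target, such a conjugate can still prove best in vivo. Whether this canine one does needs an animal test.

Require specific binding and internalization, then take a tight, an intermediate and a moderate binder, varying the epitopes. Test them and the isotype at equimolar doses descending threefold. Monitor antibody clearance for at least three weeks, and choose the tolerated conjugate whose low doses best hold back regrowth over six to seven weeks.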